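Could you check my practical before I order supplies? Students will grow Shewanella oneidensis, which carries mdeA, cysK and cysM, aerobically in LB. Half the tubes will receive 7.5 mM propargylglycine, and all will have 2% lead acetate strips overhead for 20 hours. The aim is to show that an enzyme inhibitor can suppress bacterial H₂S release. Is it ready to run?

You are expecting a blocker to lower a signal that several processes control. That can backfire if it also disables an opposing process strongly enough. In neuronal dendrites, blocking one calcium channel type actually raises calcium entry, because a coupled potassium channel no longer cuts the voltage spike short.

Your organism has a similar surprise with aminooxyacetate, which increases H₂S, probably by inhibiting the sulfide consumer CysK while production continues.

Your inhibitor, though, is propargylglycine. It targets γ-lyases, including MdeA, the main source of sulfide here. At your dose in aerobic LB, it removes most of the staining, so the reversal does not arise.

Go ahead as written. Have the students expose treated and untreated strips for the same period and normalize staining to cell density as usual. They should see much paler strips above the treated tubes.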